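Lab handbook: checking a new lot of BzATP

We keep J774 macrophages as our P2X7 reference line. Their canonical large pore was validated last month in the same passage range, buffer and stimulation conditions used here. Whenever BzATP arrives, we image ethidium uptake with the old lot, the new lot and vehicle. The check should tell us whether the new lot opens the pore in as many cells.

Ethidium is small enough to enter some cells that lack the large pore. Uncharacterized cells therefore also need a larger dye, such as TO-PRO-3, and a comparison of onset times. This line's pore is already validated under these conditions, so ethidium alone will do.

1. Set the threshold at the vehicle mean plus three standard deviations, so that background rarely counts as uptake.
2. Count positive cells at the same time after each addition, because dye accumulates.
3. Accept the new lot if it matches the old within normal replicate variation, since uptake here reflects pore opening.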